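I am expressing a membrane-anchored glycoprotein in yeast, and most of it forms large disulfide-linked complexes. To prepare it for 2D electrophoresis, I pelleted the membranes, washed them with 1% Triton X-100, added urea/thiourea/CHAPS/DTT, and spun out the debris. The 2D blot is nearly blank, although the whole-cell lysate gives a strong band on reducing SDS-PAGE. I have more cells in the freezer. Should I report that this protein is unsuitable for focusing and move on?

That report would blame the protein for insolubility that your wash may have created. Triton can make aggregates of this kind grow until your extraction mixture cannot dissolve them, and the last spin then removes them as debris.

Start over with the frozen cells and keep detergent out of both lysis and washing. Use 50 mM sodium phosphate pH 7.2 with 5 mM EDTA and 1 mM PMSF. After a gentle preclear (800 × g, 5 minutes), harvest the membranes (16,000 × g, 45 minutes, 4°C). A rinse in that same buffer is optional.

Put membranes from 1 g of cells directly into 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. CHAPS is fine in this complete mixture. Give them an hour at room temperature, respin at 20°C, and save both fractions.

Blot equal shares, using boiling 4% SDS with DTT for the pellet. Support for this explanation is narrow, so let that blot decide. If most signal is now soluble, add 0.5% ampholytes and repeat the 2D blot to see whether it focuses.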